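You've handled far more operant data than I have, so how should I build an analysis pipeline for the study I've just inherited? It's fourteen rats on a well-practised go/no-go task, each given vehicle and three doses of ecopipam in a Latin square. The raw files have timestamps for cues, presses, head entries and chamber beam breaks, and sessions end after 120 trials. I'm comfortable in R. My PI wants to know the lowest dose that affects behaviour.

I'd build it around comparing each dose with vehicle, for spontaneous activity as well as task performance. Well-practised cued responding can survive D1 blockade that already reduces self-initiated movement, so accuracy alone could miss your lowest effective dose.

Use the tidyverse to read everything into one event table with rat, session, dose, time and event, then derive trial and session tables. Check for 120 trials per session, and compare a few event rasters and totals with the raw files. From the trials, calculate hits, false alarms, press latency and reward collection latency. For spontaneous behaviour, take beam breaks and head entries between trials, excluding reward collection. Express those per minute of eligible time, because slowed rats may have longer sessions and accumulate more counts.

Before looking at dose effects, agree on a few primary measures with your PI. I'd choose hit rate, false alarm rate, go latency and beam break rate. In glmmTMB, start with outcome ~ dose + period + (1 | rat), treating dose and test period as factors. Use beta-binomial models for hits and false alarms, a Gaussian model for log median latency, and a negative binomial model with a log time offset for counts. Check the fits with DHARMa, then get the vehicle comparisons from emmeans and apply Holm correction across them. If the models won't converge, paired permutation tests on each rat's summaries are a sound fallback.

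Plot every rat across doses, and split sessions into time bins to catch effects that build or wear off. Check whether the previous dose predicts performance, too. If hits and false alarms fall together, that suggests less responding overall, and d-prime and criterion will help separate this from altered discrimination.

Give your PI the lowest dose with a detectable effect for each measure, with effect sizes and confidence intervals. If the bottom dose already works, you can only say the threshold is at or below it.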